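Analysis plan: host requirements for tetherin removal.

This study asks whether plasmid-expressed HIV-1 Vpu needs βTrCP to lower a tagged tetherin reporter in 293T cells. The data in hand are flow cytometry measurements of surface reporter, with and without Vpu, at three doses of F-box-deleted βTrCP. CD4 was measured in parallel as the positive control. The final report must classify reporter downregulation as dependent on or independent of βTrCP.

Scoring failed rescue as independence could discard a required ligase, because the truncated protein can rescue one substrate yet miss another at every dose. Classification will therefore rest on sequence-verified βTrCP1/βTrCP2 double knockouts, with each paralog restored separately, since Vpu relies mainly on βTrCP2. Within each line, we will divide signal without Vpu by signal with it. Dependence requires this ratio to fall toward one after knockout and recover upon restoration. Vpu's ligase-binding serine mutant will accompany wild type throughout, although any gap surviving knockout may reflect lost AP-1/AP-2 binding.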